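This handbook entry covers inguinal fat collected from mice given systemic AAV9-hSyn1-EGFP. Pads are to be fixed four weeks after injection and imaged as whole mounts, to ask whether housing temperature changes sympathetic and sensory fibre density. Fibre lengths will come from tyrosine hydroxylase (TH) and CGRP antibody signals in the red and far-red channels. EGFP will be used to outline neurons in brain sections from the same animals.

1. Note which signal supplies the measurement. Systemic AAV9-hSyn1 can miss TH-positive and CGRP-positive axons in inguinal fat. Results differ between labs, so anyone counting those nerves by EGFP should check coverage by co-staining. Here the antibodies reveal them whether or not they express the virus.

2. Keep the hSyn1 vector, because gaps in its labelling of fat cannot shorten the antibody traces.

3. Stain and image all pads alike, so that the groups are comparable.

4. Divide each marker's traced length by tissue volume, and compare temperatures using one value per marker per mouse.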